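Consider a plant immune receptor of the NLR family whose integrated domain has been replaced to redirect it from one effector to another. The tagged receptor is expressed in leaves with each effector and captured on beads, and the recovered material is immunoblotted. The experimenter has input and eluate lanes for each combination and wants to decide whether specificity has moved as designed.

An eluate band arises whenever an effector stays attached to the captured receptor through washing. Beyond background, there are three routes: contact with the integrated domain, contact with the remainder, or a bridge through another protein. Replacement changes the domain but leaves the remainder and its partners available. It follows that the original effector can lose domain binding and keep its band.

To separate these routes, each portion must be observed alone. A receptor with the domain deleted represents the remainder, so it belongs in the first experiment, beside wild type and chimera, with both effectors. The purified replacement domain, tested by calorimetry, represents the other portion.

Neither measurement shows signalling. Since recognition means activation, the verdict must come from cell death with the helper NLR, absent when effector or helper is withheld.

Two readings follow. A gained band with direct binding and death supports new recognition. A band that outlasts deletion, with neither binding nor death, reflects unproductive association. How common, strong or direct that association is remains unsettled, so every receptor needs its own deletion.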